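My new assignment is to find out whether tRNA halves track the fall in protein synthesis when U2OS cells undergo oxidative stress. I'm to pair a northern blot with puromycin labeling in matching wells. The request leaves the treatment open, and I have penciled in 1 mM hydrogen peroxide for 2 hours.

Peroxide would leave me almost no halves to correlate in U2OS cells. Arsenite makes them, but N-acetylcysteine (NAC) doesn't suppress them. I want 100 µM menadione for 2 hours, whose halves vanish with 5 mM NAC.

Other labs don't all see this, so I'll first compare all three agents and vehicle, with and without NAC, watching viability. I'll credit oxidation only if a non-thiol antioxidant, other than ascorbate, also prevents menadione's cleavage. If the pattern reproduces in living cells, the puromycin experiment gets menadione.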